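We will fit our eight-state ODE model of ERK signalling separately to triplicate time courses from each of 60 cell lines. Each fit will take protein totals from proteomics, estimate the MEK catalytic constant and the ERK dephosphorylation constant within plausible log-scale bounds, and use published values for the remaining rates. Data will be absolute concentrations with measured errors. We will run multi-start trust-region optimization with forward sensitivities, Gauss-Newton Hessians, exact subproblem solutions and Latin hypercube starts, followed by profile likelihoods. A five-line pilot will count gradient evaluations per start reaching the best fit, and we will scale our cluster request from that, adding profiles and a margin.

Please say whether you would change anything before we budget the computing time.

With eight states and two free parameters, this is a small problem. Forward sensitivities give only 24 equations and supply the Gauss-Newton Hessian almost free, while solving a two-dimensional subproblem exactly costs next to nothing.

My first question was whether the two constants compensate for each other. Because they push ERK phosphorylation in opposite directions, data near steady state may fix only their ratio, leaving a nearly singular Hessian and slow progress along a valley. Absolute time courses should separate them if the transient is sampled, however, and the trust region keeps steps controlled. The bounds could stop a drifting estimate and make it look determined, but the profiles will expose that as well.

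The protein totals do more than set pool sizes. Total MEK multiplies the catalytic constant, so proteomics error can pass into the estimate, as can errors in the fixed rates. That limits how literally differences between lines should be read, but has little bearing on the budget. Totals can also change stiffness, making a gradient evaluation dearer in some lines. Five lines might miss the slowest case, though at this size I would expect the margin to absorb it.

Counting evaluations could also mislead if failed starts were forgotten. I read your measure as all evaluations spent divided by the number of starts reaching the best fit, which already charges for them. A missed optimum seems unlikely when Latin hypercube starts have only two dimensions to cover. Profiles may well cost more than the fits, but each point reoptimizes just one parameter, and you have allowed for them.

I would change nothing. Run the pilot, convert its counts to time using the run times it produces, and scale to 60 lines with profiles and margin as proposed.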